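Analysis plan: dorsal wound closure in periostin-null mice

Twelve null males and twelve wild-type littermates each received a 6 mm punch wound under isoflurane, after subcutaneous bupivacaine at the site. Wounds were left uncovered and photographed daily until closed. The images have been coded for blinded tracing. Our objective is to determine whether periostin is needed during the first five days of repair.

Bupivacaine can slow early closure for days and erase a genotype difference, even with identical dosing and an unchanged closure day. Overlapping curves will therefore be reported as unresolved under bupivacaine. We will then randomise both genotypes concurrently to bupivacaine or saline, with veterinarian-approved alternative analgesia throughout. For each mouse, we will integrate fractional wound area over days 0–5, then estimate the genotype gap with saline minus that with drug, with its confidence interval. Because evidence for masking is mixed, we will check whether the drug slows our wild types and narrows the gap.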